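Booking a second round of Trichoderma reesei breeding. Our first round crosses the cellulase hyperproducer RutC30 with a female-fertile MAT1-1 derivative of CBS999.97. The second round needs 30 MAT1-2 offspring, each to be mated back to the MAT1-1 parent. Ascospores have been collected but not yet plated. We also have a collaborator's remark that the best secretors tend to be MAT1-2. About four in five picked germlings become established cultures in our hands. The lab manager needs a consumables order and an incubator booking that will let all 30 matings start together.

1. Base the order on the MAT1-2 fraction, p, among unselected viable progeny of these parents. Plan on about a quarter. Ordering for one half would leave nearly half the matings without a parent. This figure has limited support, so confirm it by typing 50–100 isolates. If you cannot, budget pessimistically and freeze spare ascospores.

2. Review the parents' histories whenever the pair changes. RutC30 is heavily mutagenized and has rearranged chromosomes. Such strains can yield dead spores, making linked alleles scarce, and random picking samples only survivors. That explanation is plausible here but unproven, and other pairs may behave differently.

3. Leave the remark about good secretors out of the calculation. MAT1-2 can be enriched among them relative to a low baseline and still be a minority.

4. Calculate the number to type. For k wanted strains, the average is k/p, here 120. Because the matings must start together, obtain about 95% assurance by choosing the smallest n with np − 1.645√(np(1−p)) ≥ k − 0.5. This gives 154. Repeat with the lower confidence limit of p, since p is itself uncertain. A limit of 0.20 would give 194.

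5. Divide by the establishment rate, because lost cultures cannot be typed. The cautious order covers 194/0.8, or 243 germlings. Book space for those cultures, two tester crosses for each of the 194 isolates, and the 30 final matings.

6. Spread about 30 ascospores per water-agar plate and incubate at 30°C for at least 48 hours. Contaminating conidia barely develop on this medium. Pick every germling on each plate used, so that fast growers are not favored.

7. Type against fertile testers of both mating types. Compare the observed fraction and its binomial interval with the planning value before confirming the second-round date, while there is still time to plate more spores.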